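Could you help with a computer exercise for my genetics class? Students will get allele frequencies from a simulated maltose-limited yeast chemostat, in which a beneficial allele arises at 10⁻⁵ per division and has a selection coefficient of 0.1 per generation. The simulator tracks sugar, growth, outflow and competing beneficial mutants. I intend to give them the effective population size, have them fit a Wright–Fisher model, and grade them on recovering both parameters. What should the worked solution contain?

Have the students estimate the mutation rate with an explicit chemostat model. Someone who fits Wright–Fisher flawlessly should expect the right selection coefficient but a rate roughly three to five times your input, with a 95% credible region that excludes it. Supplying the effective population size won't rescue that answer.

Build the solution in three stages.

1. Give ancestral cells, allele carriers and competing mutants the growth law gᵢ = rᵢS/(S + k), with dxᵢ/dt = xᵢ(gᵢ − D) for cells and dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y for maltose. Hand out the ancestral maximum growth rate r, half-saturation constant k, dilution rate D, feed concentration S₀ and yield Y.
2. Draw Poisson counts of divisions, losses and mutations over small intervals, and use simulation-based inference. Convert with s = ln(2) × (r_variant/r_ancestor − 1).
3. Fit Wright–Fisher to about five of your trajectories, tabulating estimated over true rate and interval coverage. Students should repeat this check before trusting it under other culture settings.

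Accept either model for s, and grade the mutation rate on the chemostat fit.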